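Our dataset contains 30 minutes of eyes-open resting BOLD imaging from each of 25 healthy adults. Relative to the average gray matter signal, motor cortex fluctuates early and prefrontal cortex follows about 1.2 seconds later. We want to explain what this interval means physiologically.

Local hemodynamic response timing varies by seconds, while arterial arrival varies by only about half a second. Since lag ≈ arrival difference + response difference, your interval most likely reflects mainly slower prefrontal responses. Even a simultaneous trigger would produce such lags, and network signals inherit them, so global signal removal won't erase them. Reports are mixed, so check this yourself. Map lags during wide-field checkerboard stimulation, or against individual networks' time courses, then center the maps and correlate them with your global lag map. Agreement means that no traveling trigger is required.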